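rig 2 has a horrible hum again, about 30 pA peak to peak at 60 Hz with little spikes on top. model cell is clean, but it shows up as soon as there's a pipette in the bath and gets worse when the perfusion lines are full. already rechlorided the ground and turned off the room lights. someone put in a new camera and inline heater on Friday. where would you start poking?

I'd start with the inline heater. It's new and touches the perfusion, and saline-filled tubing carries hum straight into the bath, which the model cell bypasses. Keep a pipette in the bath, watch the trace, and change one thing at a time.

1. Unplug the heater at the wall, since switching it off may leave its supply live. If the hum drops, ground its body or shield to the rig's common point and move the supply outside the cage. If it's already grounded by two routes, remove the extra lead, but never the mains safety earth. Lift out any bath thermistor too, and check for leaks at the heater fittings.

2. Disconnect the camera's power, data and trigger cables. Little spikes often come from power supplies, and the data cable can make a ground loop through the microscope. If that helps, insulate the camera from the scope or try another supply.

3. Lift the inflow out of the bath, then the suction, with the flow stopped. If either matters, shorten that line, route it away from power cords and wrap it in grounded foil. A drip chamber breaks the fluid path from the reservoirs.

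4. Look for spilled saline or salt crust under the chamber, which is likely after replumbing and can give the bath a second ground. Rinse with distilled water and dry thoroughly.

5. Swap the bath ground lead and any agar bridge, since rechloriding won't fix a cracked joint or a bubble. Clean and dry the holder, and check that the microscope and cage grounds weren't knocked off on Friday.

If it's still there, unplug everything except the amplifier, digitizer and computer, then add things back singly. A piece of grounded foil moved around the bath helps locate the source. If you need data today and room temperature will do, bypass the heater with plain tubing.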